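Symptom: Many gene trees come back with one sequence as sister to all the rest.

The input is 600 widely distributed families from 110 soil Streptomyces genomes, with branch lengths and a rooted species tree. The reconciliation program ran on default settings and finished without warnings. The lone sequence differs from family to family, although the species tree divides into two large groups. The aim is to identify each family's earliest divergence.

Likely cause: Heavy horizontal transfer pushes parsimony roots toward terminal branches.

Fix: Reroot by minimal ancestor deviation (MAD), whose branch-length criterion is little affected by transfer. Reconcile those trees and divide each transfer count by the number of leaves. Retain MAD above about 0.05 (0.1 for nearly error-free trees), or wherever the topology is doubtful. Root the remainder by reconciliation, changing the loss/duplication/transfer costs from 1/2/3 to 1/2/5.

Caution: Lowering the transfer cost because transfers are common makes rooting worse. Raising it helps, but will not rescue transfer-rich families.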